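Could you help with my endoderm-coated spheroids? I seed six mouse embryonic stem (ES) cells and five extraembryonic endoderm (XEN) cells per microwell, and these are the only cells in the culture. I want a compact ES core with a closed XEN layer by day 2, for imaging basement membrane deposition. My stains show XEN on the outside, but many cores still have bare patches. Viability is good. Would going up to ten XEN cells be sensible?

Yes, try ten. Extra XEN causes trouble when trophoblast stem cells also need to attach to the ES cluster, because XEN binds ES more strongly and can cover it first. Your wells contain only ES and XEN, so there is no competitor to exclude, and early enclosure is your goal. Hold ES at six, seed five, ten and fifteen XEN cells, and keep the lowest dose that closes the layer. Results on dose effects differ between labs and may not hold for your lines, so check coverage in day 2 confocal stacks.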